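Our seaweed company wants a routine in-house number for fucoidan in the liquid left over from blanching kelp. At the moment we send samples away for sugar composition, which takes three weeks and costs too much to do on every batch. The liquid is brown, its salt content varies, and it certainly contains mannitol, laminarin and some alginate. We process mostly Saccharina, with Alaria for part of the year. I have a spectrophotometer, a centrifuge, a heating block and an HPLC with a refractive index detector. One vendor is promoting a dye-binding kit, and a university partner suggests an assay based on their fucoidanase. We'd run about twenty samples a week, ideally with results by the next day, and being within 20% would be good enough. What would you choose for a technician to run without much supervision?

I'd choose the dye-binding kit, with a desalting step, provided it passes a comparison with your outside lab. It is the easiest to run unsupervised, and 20% is a realistic target. These dyes bind charged polymers, so mannitol and laminarin matter little, but salt, alginate and brown phenolics can all interfere.

For the routine, I'd do the following:

- Spin the sample, mix it with an equal volume of 2% calcium chloride, leave it cold for an hour or overnight, and spin out the alginate.
- Wash the supernatant three times with water in a 3 to 10 kDa spin filter and restore it to a known volume. This removes salt, calcium and some colour.
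- Assay two dilutions in duplicate, with a dye-free blank for each. Ask whether the kit works at around pH 1 to 1.5, where leftover alginate binds very little.
- Calibrate with fucoidan from your own Saccharina and Alaria separately. The response depends on sulfation, so a Fucus standard could put you well outside 20%.
- Include a frozen control liquid in every run, and repeat if it drifts or the dilutions disagree by more than 15%.

Before committing, compare 10 to 15 batches covering both species and your range of salinity, and check that added fucoidan is recovered at 80 to 120%. Agree how the outside lab converts sugars to fucoidan, since fucose is only part of its mass. Afterwards, send one sample a month to catch seasonal drift.

If the kit fails, measure fucose on your HPLC. Hydrolyse the washed sample in 2 M trifluoroacetic acid at 120 °C for one to two hours, evaporate in a fume hood, and run it on a suitable sugar column. This is less affected by sulfation and can still give next-day results, but takes more skill.

I'd consider the fucoidanase only if your partner can show consistent results across both kelps and all seasons, and guarantee supply, because these enzymes are very particular about structure.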